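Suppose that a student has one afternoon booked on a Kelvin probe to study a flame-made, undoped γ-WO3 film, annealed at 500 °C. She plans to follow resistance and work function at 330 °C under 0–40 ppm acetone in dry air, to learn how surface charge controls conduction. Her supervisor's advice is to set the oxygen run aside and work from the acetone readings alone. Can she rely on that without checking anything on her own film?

She can expect the advice to hold, but she should check both series. On this material, dry oxygen between 0 and 20 vol% traces a non-monotonic curve of resistance against work function, whereas acetone in dry air is log-linear. The origin of the signals shows what each check decides.

Let B be the change in band bending. For depletion-controlled conduction,

ln(R/R_air) = B/(m₀kT),

where m₀ describes how the film converts barrier changes into resistance. The probe, however, sees

Δφ = B + Δχ + Δξ,

where χ is electron affinity and ξ is the bulk separation between the conduction band and Fermi level. Eliminating B gives

ln(R/R_air) = (Δφ − Δχ − Δξ)/(m₀kT).

Oxygen calibration assumes that Δχ and Δξ vanish, which requires a straight line. A curve that turns back contradicts that simple model, and its fitted slope merely reflects the points selected. This conclusion holds even though the cause of the turn is unsettled.

Now let the extra terms under acetone be proportional to band bending, so that Δχ + Δξ = cB. Then

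ln(R/R_air) = Δφ/(mkT), with m = m₀(1 + c).

The line is straight whether or not c is zero. Acetone alone therefore yields an apparent m, and the expected value, somewhat above one, is consistent with depletion control without isolating band bending.

Her first job is to lower dry oxygen in steps from 20% to 0% and raise it again at 330 °C, letting both signals settle throughout. A linear, retracing plot of ln R against φ would earn use as a reference, while a non-monotonic one stays unfitted. Next she should run acetone at fixed oxygen, zero both signals on dry synthetic air, and verify log-linearity with shifts well clear of the noise. The slope s then gives the apparent m = 1/(s × 0.052 eV).

She should book enough extra time for both runs.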